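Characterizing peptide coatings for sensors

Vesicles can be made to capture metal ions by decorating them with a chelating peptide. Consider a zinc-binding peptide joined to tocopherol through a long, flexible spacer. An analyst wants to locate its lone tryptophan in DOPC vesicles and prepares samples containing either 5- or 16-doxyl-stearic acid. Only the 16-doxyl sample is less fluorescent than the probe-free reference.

A quick assignment to the bilayer core could misplace this residue by 1–2 nm. The 16-doxyl group moves widely and probably bends back to the interface, where it can meet a water-exposed tryptophan. Quenching by this probe alone cannot be converted into depth.

Location is established chiefly through accessibility. With excitation at 290 nm, measure intensity before (I₀) and after (I) acrylamide additions, and fit I₀/I = 1 + Ksv[acrylamide]. Do this with and without vesicles, for both tagged and untagged peptide. A surface residue keeps most of its Ksv and typically emits near 350 nm. A buried one is strongly protected and usually becomes bluer and brighter.

Unattached peptide mimics surface exposure, so demonstrate binding through a saturable change in the di-8-ANEPPS excitation ratio (455/525 nm, emission at 670 nm). Binding together with exposure places the tryptophan at or just above the headgroups.

The evidence for this reading comes from a single peptide family. Verify probe incorporation, and retain conventional depth analysis when both probes quench and the other measurements indicate insertion.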